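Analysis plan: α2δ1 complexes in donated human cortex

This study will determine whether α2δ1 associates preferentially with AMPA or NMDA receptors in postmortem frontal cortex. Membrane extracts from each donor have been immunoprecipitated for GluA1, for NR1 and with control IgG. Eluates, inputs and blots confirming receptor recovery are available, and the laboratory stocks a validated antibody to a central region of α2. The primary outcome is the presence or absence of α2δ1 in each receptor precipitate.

A quick analysis with the stocked antibody could report a receptor preference where both receptors associate with α2δ1. Each may bind a differently modified pool, and detection in the input does not establish that both pools are recognized.

The primary outcome will therefore rest on two other antibodies, directed at the α2 N terminus and δ1. Reduced eluates will be divided among replicate gradient gels, each including input and IgG precipitate, and transferred to 0.2 µm PVDF. Association will require both signals to exceed IgG reproducibly, regardless of the central antibody's result. No detectable association will be recorded only when all three probes are negative with adequate receptor recovery. Other patterns will remain unresolved. Bands near 75 kDa will be tabulated separately as possible degradation products.

Unequal recognition has limited support from mouse tissue, and its attribution to glycosylation is unconfirmed. We will assess it in these donors by comparing the ratio of unsaturated central to N-terminal signal between receptors, then repeating the comparison with loading matched for N-terminal signal.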